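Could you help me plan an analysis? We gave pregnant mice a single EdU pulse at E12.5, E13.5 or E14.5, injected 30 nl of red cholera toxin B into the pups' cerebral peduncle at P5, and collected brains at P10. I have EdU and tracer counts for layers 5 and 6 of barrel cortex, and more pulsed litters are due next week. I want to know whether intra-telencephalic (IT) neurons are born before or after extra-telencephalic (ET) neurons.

Use the new litters to label IT neurons directly, because your present counts cannot identify them. A small peduncle injection mainly labels E13.5-born neurons and misses nearly all those born at E12.5. That early cohort lacks callosal labeling too. Calling it IT would put IT production first and could reverse your birth order.

Immature IT neurons broadly send axons into the corpus callosum, so saturate that tract at P5, before many are pruned. Inject 0.5% green cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than 9 nl per second. Confirm confinement to the tract in pilots after two hours.

At P10, examine the opposite hemisphere, keeping only brains with most upper-layer and layer 5A neurons labeled. For each layer and pulse date, divide green EdU-positive excitatory neurons by all EdU-positive excitatory neurons to get the IT fraction.

Keep the red injection in some pups and expect almost no overlap. Report cells with neither color separately, and stain them for TLE4.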